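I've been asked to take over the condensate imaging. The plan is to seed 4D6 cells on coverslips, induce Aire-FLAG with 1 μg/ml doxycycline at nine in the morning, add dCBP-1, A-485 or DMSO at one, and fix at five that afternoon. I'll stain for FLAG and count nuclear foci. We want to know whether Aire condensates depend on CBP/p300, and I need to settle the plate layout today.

Foci counts could depend on how much Aire is present, so I should think about whether the drugs will shift that. In these cells, a 24-hour exposure to either compound nudges up inducible Gal4DBD-CTT, the fusion with Aire's CBP/p300-binding tail. Aire itself might creep up when the degrader comes at the end of a day-long induction. On a schedule like that I would blot first and trim the doxycycline in any drug arm that ran high.

But nine to five is an 8-hour induction, and one to five is 4 hours of drug. With that timing, neither dCBP-1 nor A-485 changes Aire levels in 4D6 cells. I have nothing to compensate for, and giving the treated wells less inducer could reduce their foci simply by reducing their Aire.

I'll therefore make one batch of doxycycline medium for every well, equalise the DMSO, and stain all coverslips together. I'll image at fixed settings and count foci per nucleus blind, with a single threshold. All three arms get 1 μg/ml.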